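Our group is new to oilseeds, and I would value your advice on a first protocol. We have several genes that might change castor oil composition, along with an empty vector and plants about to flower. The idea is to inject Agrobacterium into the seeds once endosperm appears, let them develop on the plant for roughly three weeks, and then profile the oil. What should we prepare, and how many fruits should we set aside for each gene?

The most important change is to inject at about 40 days after pollination. Starting when endosperm appears seems to offer the greatest influence over the oil, but seeds injected at 20–30 days almost never last another 20 days. At 40 days, oil production is at its height and enough survive to analyze. By 50 days, survival is better, but production is winding down.

1. Label flowers on the day they are pollinated so that every fruit has a known age.
2. Reserve enough to absorb losses of 50–60%, which occur even with the precautions below. Use N = n ÷ (s × e), where n is the usable number wanted, s is the surviving fraction and e is the fraction of survivors that express. For six usable fruits, assuming s = 0.4 and e = 0.75, inject 20 for each gene and 20 for the control. Replace those assumptions as you gain experience.
3. Section a few extra fruits shortly beforehand. You want clearly formed endosperm that is storing oil and has not begun to dry.
4. Culture a strain such as AGL1 to an optical density of 0.2. Collect the cells and take them up in an equal volume of MS medium supplemented with 30 g/L sucrose and 100 µM acetosyringone.
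5. With the fruit still on the plant, push a 0.33 mm needle through its wall into the endosperm. Puncture the seed a second time to release pressure, then introduce about 300 µL.
6. Count aborted fruits regularly and pick the remainder 20 days after treatment.
7. Check expression, then compare oil profiles and losses against empty-vector fruits treated at the same age. Existing oil will mask part of any change, and uneven losses can distort it.

These injection settings are workable but have not been shown to be the best, and the timing has a narrow evidence base. If your cultivar or temperature makes the stage uncertain, test days 35, 40 and 45 through to harvest, and use the first that supplies enough expressing survivors.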